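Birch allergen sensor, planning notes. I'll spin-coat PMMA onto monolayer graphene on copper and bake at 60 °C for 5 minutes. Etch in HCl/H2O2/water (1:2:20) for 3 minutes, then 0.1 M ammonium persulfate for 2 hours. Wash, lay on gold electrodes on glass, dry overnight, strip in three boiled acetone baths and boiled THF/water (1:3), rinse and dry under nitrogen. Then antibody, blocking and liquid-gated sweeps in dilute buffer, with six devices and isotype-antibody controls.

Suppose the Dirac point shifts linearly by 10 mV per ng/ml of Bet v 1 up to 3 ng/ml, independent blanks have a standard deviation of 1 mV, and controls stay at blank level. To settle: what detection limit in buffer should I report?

The peroxide and persulfate etchants are oxidisers, and together with hot solvents and handling they could leave defects or doping in the graphene. These are ordinary transfer conditions, though, and the basal plane tolerates them well. To matter, damage would have to blur the Dirac point or make it unstable, and a 1 mV blank scatter with a linear response shows that it is readily tracked. Any fixed doping offset cancels when I measure shifts, and any loss of performance is already included in the measured slope and noise. The isotype controls go through the same transfer and stay at blank level, which supports specific binding as the source of the signal.

Using three blank standard deviations divided by the slope, the limit is (3 × 1 mV) / (10 mV per ng/ml) = 0.3 ng/ml. I'll report a detection limit of about 0.3 ng/ml Bet v 1 in this dilute buffer, stating the 3σ criterion and the linear response up to 3 ng/ml.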